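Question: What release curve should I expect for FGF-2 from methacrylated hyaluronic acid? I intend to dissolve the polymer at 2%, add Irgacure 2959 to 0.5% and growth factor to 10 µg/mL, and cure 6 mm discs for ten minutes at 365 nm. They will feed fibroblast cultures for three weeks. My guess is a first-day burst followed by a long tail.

Best answer: That guess assumes that what you add is still free and intact after crosslinking, yet you are putting a minute amount of it into a reacting mixture. Such mixtures can have a limited appetite for bystanders, easily satisfied by a sliver of a concentrated cargo or by the whole of a dilute one.

With this initiator and exposure, cytokines at tens of µg/mL in PEG diacrylate can show less than 2% release, probably because radicals alter or tether them. Your protein and polymer are different, so I can only suspect a similarly flat curve. You might easily credit it to tight binding by the hyaluronic acid.

Pilot FGF-2 itself at 10 µg/mL, since a concentrated substitute could hide the loss, and assay it after illumination with and without Irgacure. Make loading by absorption your starting design: cure empty discs, wash for five days, sterilise, rinse, and give them a day in five volumes of about 2 µg/mL protein. In PEG diacrylate, 5% anionic sulfopropyl acrylate sustains IL-4 for weeks. Your polymer is already anionic and FGF-2 is basic, so try discs with and without that comonomer, and test late samples on cells against concentration-matched fresh FGF-2.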